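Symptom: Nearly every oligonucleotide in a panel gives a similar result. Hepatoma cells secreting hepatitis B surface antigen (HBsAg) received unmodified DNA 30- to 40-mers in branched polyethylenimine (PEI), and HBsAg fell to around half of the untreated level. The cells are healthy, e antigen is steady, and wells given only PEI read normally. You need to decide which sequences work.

Likely cause: Short DNA bound to branched PEI can roughly halve secreted HBsAg regardless of targeting, while sparing viability and e antigen. Neither ingredient alone, nor PEI carrying plasmid, reveals this.

Fix: Run a non-targeting complex with identical length, strandedness, backbone, dose and PEI-to-DNA ratio. Score each candidate as 1 − (candidate signal/control signal). This assumes multiplying effects, so show both signals against untreated wells too. Evidence across cell lines is limited, so measure the background yourself. Confirm hits using another carrier, with uptake verified by fluorescent DNA.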